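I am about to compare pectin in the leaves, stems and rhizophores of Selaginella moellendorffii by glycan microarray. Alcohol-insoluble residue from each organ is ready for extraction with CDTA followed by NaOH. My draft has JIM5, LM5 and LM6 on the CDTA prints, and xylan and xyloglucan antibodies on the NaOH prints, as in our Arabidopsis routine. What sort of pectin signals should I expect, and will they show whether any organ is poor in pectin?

Be prepared for faint CDTA prints even from organs with plenty of pectin. In this species, the homogalacturonan (JIM5), galactan (LM5) and arabinan (LM6) signals can come mainly from the NaOH extract. JIM5 still binds there, although alkali removes methyl esters. The change that matters most is to put all three antibodies on both extracts.

1. Weigh out 10 mg of residue per replicate. Extract with 50 mM CDTA at pH 7.5, spin and collect the supernatant. Extract the pellet with 4 M NaOH containing 0.1% v/v NaBH4. Save the final pellet and some unextracted material.

2. Print both extracts in dilution series, and probe both with JIM5, LM5 and LM6. The extra antibody buys you what may be most of your signal.

3. Try LM19, which recognizes unesterified homogalacturonan, beside JIM5 on the NaOH prints. If only LM19 binds, use it for that extract.

4. Leave the xylan and xyloglucan antibodies on NaOH, which gives almost all their signal in this species.

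5. Compare organs using unsaturated spots, per equal starting mass. Do not read native methyl-esterification from the alkali prints.

6. Check any surprising signal by pretreating arrays with increasing doses of an enzyme specific for that polymer, alongside buffer controls. A real signal should fade as the dose rises.

Even with both extracts, the arrays cannot show that an organ is poor in pectin. Spikemoss walls can hold on to most of their pectic sugars after 24 hours in each solvent, so a bright NaOH spot does not mean good recovery. The pectin may be associated differently with other wall components, or CDTA may just penetrate poorly.

Measure galacturonic acid in the starting material, both extracts and the final pellet, and call an organ poor in pectin only if those measurements support it.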